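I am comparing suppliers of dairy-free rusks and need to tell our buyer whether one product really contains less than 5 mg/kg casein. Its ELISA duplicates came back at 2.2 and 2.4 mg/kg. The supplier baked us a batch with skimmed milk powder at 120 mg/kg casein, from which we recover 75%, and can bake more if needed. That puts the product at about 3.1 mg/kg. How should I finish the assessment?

Ask for more batches before quoting 3.1. Recovery at 120 mg/kg may not hold near 5. With egg in baked goods, trace recovery can be about half the high-level value, even when duplicates agree. Whether casein behaves likewise in your rusks needs checking, but 2.3/5 means that any recovery below 46% puts you over the limit.

Request a blank and rusks at about 2.5, 5, 10 and 25 mg/kg, with milk powder added to the dough as a dilute premix. Calculate true content as casein added divided by the final dried weight.

Extract each several times alongside the product, and divide mean reading by true content. If recovery is flat, use that factor. If it varies, take the two references bracketing your reading y and calculate c1 + (y − y1)(c2 − c1)/(y2 − y1), where c denotes their true contents and y1 and y2 their readings. Stay within the calibrated range.

Approve the product only if it reads below an independently made 5 mg/kg batch by more than the measurement uncertainty.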